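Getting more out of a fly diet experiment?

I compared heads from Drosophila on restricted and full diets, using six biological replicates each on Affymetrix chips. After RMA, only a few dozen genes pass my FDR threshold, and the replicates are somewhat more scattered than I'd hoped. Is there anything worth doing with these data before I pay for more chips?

Some of that scatter may be removable. RMA can leave each chip with its own brightness-dependent bias, which inflates variance and buries changes. When the bias differs between diets, it can also manufacture hits.

Build a reference r from each probe set's log2 mean, trimmed by 25% per tail. For each chip x, plot M = x − r against A = (x + r)/2. Do likewise for the two diet means. Ordinary scatter plots can hide the curvature you're looking for.

If you find some, take your N noncontrol probe sets through four rounds of pruning. Each round, rank the survivors afresh within chips and throw out the (N − 5000)/4 with the largest across-chip rank variance. Using just the final 5,000, fit each chip a lowess curve f(A) to M at span 0.25. Restricting the fit protects the diet response. Then replace x with x − f(A) for every probe set.

Verify that replicate variance fell, and retest. If the plots were straight along zero to begin with, expect little gain.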